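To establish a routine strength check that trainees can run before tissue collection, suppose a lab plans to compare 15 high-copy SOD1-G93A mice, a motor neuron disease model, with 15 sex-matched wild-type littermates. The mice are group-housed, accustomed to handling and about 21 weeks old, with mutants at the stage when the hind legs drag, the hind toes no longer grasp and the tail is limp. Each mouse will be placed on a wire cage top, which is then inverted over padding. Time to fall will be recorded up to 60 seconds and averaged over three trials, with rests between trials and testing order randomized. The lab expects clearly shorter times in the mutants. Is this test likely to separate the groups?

The main question is whether a mouse with these deficits could stay on an inverted cage top by some other means. The forelimbs are affected later than the hind limbs in this model, so some grip may remain. However, a healthy mouse spreads its weight over four paws and shifts between them. Without hind toe grasp, the load on each forepaw roughly doubles, with no chance of relief, at a stage when the forelimbs are also expected to be weakening. Hooking a leg or tail over the bars can prolong a hang, but dragging legs and a limp tail offer little means of doing so. Lower body weight helps, although even a 20% loss would not offset a doubled load.

The controls could narrow the gap by letting go early or by being heavy. Yet handled, five-month-old wild-type mice should hang for much of the minute, and averaging three trials softens an occasional voluntary drop. Sex matching, rests and randomized order cover the other likely imbalances. The 60-second cap will hide differences among strong controls, and very short hangs will hide differences among mutants, but neither obscures the contrast between groups.

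Numbers are also adequate. Fifteen mice per group can detect a difference of about one standard deviation. Even with a generous spread of 15 seconds, an expected gap of 30 seconds or more is twice that.

The remaining concern is that these mutants are close to the usual humane endpoint and can decline within days. Padding protects them from the fall, but each should be confirmed able to right itself and within the approved endpoint criteria on the day.

The test is very likely to separate the groups clearly, and with that check it should proceed as planned.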